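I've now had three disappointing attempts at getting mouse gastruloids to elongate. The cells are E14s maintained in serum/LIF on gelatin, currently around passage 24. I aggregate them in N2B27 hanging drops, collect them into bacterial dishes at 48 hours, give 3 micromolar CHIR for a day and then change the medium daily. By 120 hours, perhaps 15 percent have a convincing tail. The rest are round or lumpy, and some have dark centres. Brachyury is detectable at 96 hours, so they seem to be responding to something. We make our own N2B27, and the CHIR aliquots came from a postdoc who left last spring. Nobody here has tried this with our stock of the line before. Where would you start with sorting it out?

I'd replace the drops and dishes first. In N2B27, a drop tends to form several unequal aggregates, so many miss the size needed to elongate. Check a few drops at 48 hours to confirm. Fusion in the dish would then explain the lumps and dark centres. Seed 300 twice-washed cells in 40 µl per well of a low-attachment U-bottom plate. Add 150 µl of 3 µM CHIR at 48 hours, then exchange for plain N2B27 daily from 72 hours, keeping aggregates separate.

Next I'd suspect the cells, then the reagents. On that plate, compare old and fresh CHIR in homemade and commercial N2B27, since detectable Brachyury doesn't prove a sufficient pulse.

At 48 hours, expect one smooth sphere per well, roughly 150 to 200 µm across. Ragged ones implicate cells or medium, while good ones that stay round justify titrating CHIR from 2 to 5 µM. If everything fails, try an earlier passage with two days in 2i/LIF, or borrow proven E14s.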